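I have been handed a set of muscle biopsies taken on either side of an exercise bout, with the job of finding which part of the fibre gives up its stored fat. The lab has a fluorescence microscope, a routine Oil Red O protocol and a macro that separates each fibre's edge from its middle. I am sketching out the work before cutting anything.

Normally I would run the routine stain and compare regions, but Oil Red O favours the edge and can conceal losses in the middle. I could mistake a staining artefact for physiology, however reproducible it looked. So I will stain paired sections with BODIPY 493/503, measure percentage stained area in each region, and test whether the regions change differently. BODIPY's advantage rests on slim evidence, so electron microscopy is my cross-check. If I end up with only Oil Red O, I will report staining changes and say central depletion could have been missed.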